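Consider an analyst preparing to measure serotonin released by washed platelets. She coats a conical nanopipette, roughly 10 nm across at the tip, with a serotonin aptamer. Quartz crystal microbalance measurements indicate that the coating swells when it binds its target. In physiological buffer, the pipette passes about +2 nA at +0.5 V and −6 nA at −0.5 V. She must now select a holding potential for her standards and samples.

The better choice is +0.5 V, despite its smaller current. Swelling dilutes the coating's fixed charge and weakens rectification, so the small current grows while the large one shrinks. A looser coating is also assumed to let ions move more freely, which enlarges both. The two influences therefore cooperate at positive bias and largely erase each other at negative bias.

She should plot 100 × (I − I₀)/I₀ against concentration, where I₀ is the blank current, and expect a rise. A contracting coating would produce a fall. Because few aptamers have been examined, she should verify the pattern with full sweeps.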